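Could something else give the signal you expect? In some cells with damaged DNA, a small band looks like a fragment of focal adhesion kinase. It is really an independently produced protein matching the kinase's tail, so synthesis is mistaken for breakdown.

In drug analysis, a precipitate can share one Raman band with the melted compound and be declared amorphous, although it is an unrecognised crystal form. Diffraction can tell them apart. Each error comes from relying on a property that two candidates share.

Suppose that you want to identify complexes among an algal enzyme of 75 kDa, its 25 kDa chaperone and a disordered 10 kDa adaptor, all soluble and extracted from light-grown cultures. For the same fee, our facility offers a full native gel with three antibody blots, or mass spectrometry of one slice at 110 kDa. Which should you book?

A slice selects on mobility alone, so it can pool unrelated assemblies. Like the false fragment or the hidden crystal, an enzyme–chaperone pair overlapping adaptor oligomers could imitate your expected trimer. Listing its proteins would only reinforce the mistake. Disordered human SDHAF4 can form such oligomers, while its complexes run at 1.5 to 2 times their masses. Findings differ between laboratories, so check your adaptor without borrowing that factor.

Book the full gel. Bring dilutions of each purified protein, plus verified, reconstituted pairs and trimer kept cold, to run beside your extract. We will check whether any ladders collapse in SDS. Assign bands from the standards' measured positions, and claim binding only where co-immunoprecipitation agrees.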